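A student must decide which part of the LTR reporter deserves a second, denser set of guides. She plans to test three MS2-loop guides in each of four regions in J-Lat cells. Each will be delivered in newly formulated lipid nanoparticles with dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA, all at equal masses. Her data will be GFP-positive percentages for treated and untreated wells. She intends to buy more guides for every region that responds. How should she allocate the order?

GFP in J-Lat cells can rise without a targeting guide when MPH is in excess, so a green cell does not by itself identify a useful target site.

Question 1. How could her plan waste the order?

Answer. All four regions might appear responsive because every treated well contains abundant MPH. Untreated cells cannot expose that shared contribution, and she could buy guides around sites where targeting achieved nothing.

Question 2. What experiment would support the purchase?

Answer. She should build her mixes at a mass ratio of 0.8 dCas9-VP64 to 0.00625 MPH to 1 guide. Beside the untreated wells, she needs a scrambled MS2-loop guide delivered in an otherwise identical mix and dose. If it increases GFP, she should first try lowering only the MPH, following both targeting and scrambled signals as she goes.

Question 3. How do the readings become an order?

Answer. She should subtract the scrambled percentage from each guide's percentage and plot the differences by position. She should then buy guides for the regions with clear, repeatable margins above zero.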